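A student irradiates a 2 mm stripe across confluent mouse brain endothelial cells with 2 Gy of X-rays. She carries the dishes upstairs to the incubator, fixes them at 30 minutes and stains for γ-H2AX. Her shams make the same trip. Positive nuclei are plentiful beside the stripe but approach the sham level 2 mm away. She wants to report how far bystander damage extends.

Bystander damage in a monolayer appears to spread by a relay, with cells renewing the signal through messengers such as ATP that collect in the still liquid above them.

**1. How might the trip affect her answer?**

It probably makes the reach look too short. Mixing might seem to help delivery, but it likely dilutes the messengers sustaining the relay, reducing damage even millimetres away.

**2. Why does subtracting her shams not solve this?**

Shams have no radiation-induced signal to lose, so they cannot reveal its loss.

**3. What should she do?**

She should keep dishes warm and motionless from irradiation to fixation, with no medium change. To assess her earlier data, she should run carried dishes alongside, give each group its own shams and fix all at 30 minutes. In a band chosen beforehand, excess damage is 100 × positive nuclei / total nuclei, minus the sham percentage. The bias is stationary excess minus carried excess. Evidence for the effect is thin and gives no correction factor, so until she measures it, she should call her results probable underestimates.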